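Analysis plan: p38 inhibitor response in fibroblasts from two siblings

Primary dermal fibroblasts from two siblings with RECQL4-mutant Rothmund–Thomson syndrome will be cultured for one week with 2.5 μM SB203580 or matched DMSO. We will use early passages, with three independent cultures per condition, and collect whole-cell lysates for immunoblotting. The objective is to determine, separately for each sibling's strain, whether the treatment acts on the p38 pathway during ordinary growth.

The primary endpoint will be disappearance of the activated band on a total MK2 blot. At this concentration, young, cycling Rothmund–Thomson fibroblasts lose that band while phospho-HSP27 (Ser82) holds steady and phospho-p38 rises. Either phospho-antibody could thus make an effective treatment appear to have failed. This behavior is not established for all strains, so each will be judged against its own control.

**Samples.** Medium containing drug or vehicle will be changed every day, and cultures will be harvested while still dividing.

**Band assignment.** We will first require an MK2 doublet in the DMSO lane, and will record the assay as inconclusive otherwise. To distinguish activation from a pair of isoforms, we will confirm that the slower band is enhanced by anisomycin (30 μM, 45 minutes) and abolished by phosphatase treatment of the lysate.

**Interpretation.** Absence of that band under SB203580, with the faster band preserved, will be reported as drug action. Its persistence will prompt a check of the compound and its administration. Unchanged phospho-HSP27 will not prompt dose escalation, which could affect additional kinases such as JNK.

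**Scope.** We will not claim total inhibition. Sustained HSP27 phosphorylation could reflect either an independent pathway or p38 activity below the detection limit of the MK2 blot, and the explanation remains open.

**Contingency.** Should a conclusion depend on residual activity, we will identify a VX-745 concentration, trying 1 μM first, that blocks the phospho-HSP27 response to anisomycin in normal fibroblasts. Replicate patient cultures will then spend three days in DMSO, SB203580 or both drugs, and phospho-HSP27 will be normalized to total HSP27. If SB203580 alone reduces the ratio, both readouts are acceptable. If only the pair reduces it, we will suspect partial inhibition and verify key findings under both drugs. An unchanged ratio would support an independent pathway without demonstrating total inhibition, and we will retain MK2 as the endpoint.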